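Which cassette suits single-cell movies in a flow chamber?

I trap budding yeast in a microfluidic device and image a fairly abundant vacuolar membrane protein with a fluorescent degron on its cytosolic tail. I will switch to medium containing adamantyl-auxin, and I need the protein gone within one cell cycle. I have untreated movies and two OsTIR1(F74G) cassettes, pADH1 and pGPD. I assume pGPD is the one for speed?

Use pADH1. Receptor is already sufficient at that level, and pGPD can give you both dimmer cells before the switch and more leftover protein after it. With pADH1, proteins like yours can drop about 90% within half an hour and over 95% within an hour, so image early. The harm from excess receptor depends on the target and rests on limited evidence. To check it, film both strains, subtract untagged-cell fluorescence, and normalise to the pre-switch signal. Tagged cells without receptor will reveal how much was lost beforehand.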